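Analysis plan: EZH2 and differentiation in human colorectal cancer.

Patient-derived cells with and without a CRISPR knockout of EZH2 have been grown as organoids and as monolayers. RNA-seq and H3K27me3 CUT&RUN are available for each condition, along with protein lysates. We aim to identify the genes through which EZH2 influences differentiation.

We will estimate knockout effects separately in each format, because monolayer targets may stay repressed in organoids. Our working prediction is that organoids will retain H3K27me3 at Hox and other master-regulator promoters, leaving HOX genes silent, while intestinal-lineage genes that lose the mark will rise. This extrapolates from mouse lung adenocarcinoma, where Foxp2 responds, and may not transfer. We will check it against unfiltered HOX counts and promoter signal, prioritizing induced genes whose peaks drop at least twofold. Blots for EZH2 and global H3K27me3 will establish knockout regardless of HOX expression.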